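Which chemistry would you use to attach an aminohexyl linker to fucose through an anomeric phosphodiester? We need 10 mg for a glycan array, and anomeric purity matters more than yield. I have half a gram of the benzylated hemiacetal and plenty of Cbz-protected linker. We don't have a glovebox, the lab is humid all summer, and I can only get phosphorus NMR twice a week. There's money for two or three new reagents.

I'd use H-phosphonate chemistry, because it tolerates humidity better than phosphoramidites and gives a storable intermediate whose anomeric purity you can establish before coupling. Buy salicyl chlorophosphite, pivaloyl chloride and septum-sealed anhydrous 2,6-lutidine. The usual solvent, pyridine, can displace anomeric phosphorus groups from reactive sugars, giving glycosyl pyridinium salts. Benzylated fucose may or may not do this, but I'd accept slower coupling in hindered lutidine as a precaution.

Treat 200 mg of hemiacetal with 1.3 equivalents of chlorophosphite in dry dioxane/triethylamine, then quench with triethylammonium bicarbonate. Column carefully in dichloromethane/methanol with 1% triethylamine, keeping only pure fractions. TLC and proton NMR will do between phosphorus slots: the H1 to H2 coupling is about 3.5 Hz for alpha and 8 Hz for beta, with additional phosphorus splitting.

Trying a small portion first, coevaporate the salt and 4 equivalents of linker from toluene three times, dissolve in lutidine under nitrogen and add 2.5 equivalents of pivaloyl chloride. Allow about a day, timed to end at a phosphorus slot. Add 1.5 equivalents of iodine in 50:1 lutidine/water, stir for an hour at 0 °C, wash with thiosulfate and column. The diester keeps its anomeric configuration.

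Remove the benzyls and Cbz with hydrogen over palladium hydroxide in aqueous THF containing a little sodium bicarbonate, since fucosyl phosphates are very acid sensitive. Remove lutidine and sulfur residues first, as they poison the catalyst. Desalt by gel filtration, lyophilise and recheck the anomeric ratio. Supply the sodium salt, because ammonium interferes with printing on NHS slides.

If the anomers won't separate, try again at the protected phosphodiester. Failing that, switch to acetylated fucose, whose sturdier intermediates tolerate repeated chromatography.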